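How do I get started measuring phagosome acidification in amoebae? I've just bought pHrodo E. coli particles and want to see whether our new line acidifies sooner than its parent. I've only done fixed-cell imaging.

Use live imaging and time each particle from engulfment to brightening, which separates faster acidification from faster eating. Fixation destroys the pH gradient.

Assuming Dictyostelium, I would start like this:

- Settle log-phase cells in glass-bottom chambers at about 100,000 per square centimetre for 20 to 30 minutes. Use LoFlo or phosphate buffer at about 22 °C, since HL5 is autofluorescent.
- Vortex and briefly sonicate the particles, then add roughly 5 to 10 per cell once recording has started.
- Capture brightfield and fluorescence every 10 to 15 seconds for 30 minutes at 40x or 63x, with low light and focus lock. Use TRITC settings for pHrodo Red or FITC for Green.
- Set exposure beforehand on particles in pH 4.5 buffer, avoiding saturation, and keep it fixed.
- In Fiji, subtract background and measure time from cup closure to half-maximal brightness for about 30 particles per line on each of three days, alternating which line goes first.

Practise on the parent first, expecting brightening within minutes. Concanamycin A pretreatment, at around 1 µM, should suppress the rise. Amoeba media and buffers are mildly acidic, so some signal outside cells is normal.

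If cells crawl out of focus, a thin agarose overlay helps. Flow cytometry is better for comparing many lines, but mixes uptake with acidification.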